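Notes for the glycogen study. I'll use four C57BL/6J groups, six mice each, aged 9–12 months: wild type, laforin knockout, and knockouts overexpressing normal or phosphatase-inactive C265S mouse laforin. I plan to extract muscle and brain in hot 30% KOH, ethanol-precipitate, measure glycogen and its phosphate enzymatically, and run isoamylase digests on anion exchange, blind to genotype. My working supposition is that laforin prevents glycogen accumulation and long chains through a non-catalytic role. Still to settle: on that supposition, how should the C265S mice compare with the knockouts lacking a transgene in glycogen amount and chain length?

The obvious prediction is rescue. C265S removes the catalytic cysteine but retains the carbohydrate-binding domain and should still partner with malin. If those functions are what matter, the mutant should prevent both glycogen accumulation and the shift towards long chains. By 9–12 months, untreated knockouts should show both abnormalities clearly.

A peculiarity of the line could undo this if the transgene were barely expressed in one tissue, or if its insertion site or background independently altered glycogen. However, the protein is overexpressed, all groups are C57BL/6J, and the normal-laforin transgenics show what overexpression achieves in the same knockout. An insertion that happened to correct both amount and chain length in muscle and brain would be a remarkable coincidence. Extra protein also cannot replace the missing catalytic cysteine.

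The prediction therefore holds. Compared with knockouts lacking a transgene, C265S mice should have less glycogen and a smaller proportion of long chains in both tissues, approaching wild type and the normal-laforin rescue, even if their glycogen phosphate remains high.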